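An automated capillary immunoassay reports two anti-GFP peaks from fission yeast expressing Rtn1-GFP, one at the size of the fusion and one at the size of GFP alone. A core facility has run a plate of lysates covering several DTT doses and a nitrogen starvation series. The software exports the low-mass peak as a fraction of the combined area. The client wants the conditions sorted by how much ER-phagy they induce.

Sorting the exported fractions could place DTT too low, however precise the instrument. To see why, let T be total reporter, D the amount delivered to vacuoles, and q the fraction of delivered reporter that is cut. Assuming released GFP persists, the peaks contain qD and T − qD, so the export is qD/T.

The measured DTT-to-starvation ratio is therefore the true delivery ratio multiplied by q(DTT)/q(starvation). DTT can inhibit vacuolar proteolysis, pushing that multiplier below one. The order flips whenever this loss outweighs a delivery advantage. Real reversals have little documentation, and no established value of q allows a correction.

The remedy is a measurement without q. Block autophagosome–vacuole fusion with *fsc1Δ*, so that captured cargo accumulates. At matched times, count autophagosomes containing a membrane ring in electron micrographs of more than 50 consistently selected cells per condition. Sort by counts per cell, supported by imaging of vacuolar GFP in fusion-competent cells.

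This argument assumes cargo travels in autophagosomes. In budding yeast under DTT it need not, so image vacuolar delivery there.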